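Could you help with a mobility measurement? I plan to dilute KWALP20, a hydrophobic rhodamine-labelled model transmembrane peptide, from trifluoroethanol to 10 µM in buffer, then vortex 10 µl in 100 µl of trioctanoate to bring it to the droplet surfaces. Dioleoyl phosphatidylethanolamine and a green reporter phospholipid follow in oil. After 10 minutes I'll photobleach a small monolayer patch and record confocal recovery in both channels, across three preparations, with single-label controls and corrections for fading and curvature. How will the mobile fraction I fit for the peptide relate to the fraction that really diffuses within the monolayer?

The fit counts any returning fluorescence as mobility, so I would first ask whether unbleached peptide could arrive from the droplet interior or the oil. To make immobile peptide look mobile, it would have to replace bleached molecules, or keep accumulating, within your recovery time. A hydrophobic helix with charged lysine ends is poorly suited to either bulk phase and should be held at the interface by many kT. Vortexing and the ten-minute wait should largely complete adsorption, and desorption should be far slower than the seconds needed to diffuse across a patch a few micrometres wide. Bulk exchange is therefore unlikely to contribute much.

The second concern is that you measure fluorescence rather than molecules. Some peptide may aggregate on dilution from trifluoroethanol, and tightly packed rhodamine self-quenches, so immobile aggregates would be undercounted. For this to matter, a substantial share would have to be both dim and stationary. A liquid interface offers nothing to anchor small clusters, so they should still diffuse. Immobility would need large clumps or a connected film, which would probably show as patchy fluorescence or hindered lipid recovery.

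Lastly, a droplet is a finite reservoir. Bleaching 10% of its surface fluorescence caps recovery near 90%, even if everything moves. With a small patch the loss should be only a few percent, and normalising to unbleached monolayer on the same droplet removes it.

I expect your fitted mobile fraction to be a fair estimate of the fraction diffusing in the monolayer, and probably a high one. Choose evenly fluorescent regions on stationary droplets, and record to a plateau, since the peptide may recover more slowly than the lipid. Your existing images can confirm the mechanism, because lateral diffusion fills the patch from its edges, whereas bulk exchange would brighten it uniformly.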